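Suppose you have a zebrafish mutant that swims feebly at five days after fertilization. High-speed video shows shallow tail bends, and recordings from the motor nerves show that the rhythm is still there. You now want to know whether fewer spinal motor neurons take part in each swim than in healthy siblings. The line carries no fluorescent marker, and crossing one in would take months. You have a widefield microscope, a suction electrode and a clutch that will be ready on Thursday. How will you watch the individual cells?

Your first thought may be to clear away the muscle and put calcium dye on the cord. But take off only the skin. An AM dye applied to intact muscle labels most of the local motor neurons, apparently by entering their peripheral axons. If you dig deeper, you may cut those axons, which you also need for recording, and you may let dye reach interneurons.

Here is the procedure. Dissolve 50 µg of Calcium Green-1 AM in 20 µL of Pluronic F-127:DMSO, mixed 1:4, and dilute that 1:50 in Ringer's to about 40 µM. Anesthetize the larva in 0.02% tricaine and peel the midbody skin on both sides. Now leave it in dye, in the dark, for a full hour, since a short soak may give dim somata. The risks of hurrying and of deeper dissection are inferred, so I cannot tell you their size.

Wash thoroughly, paralyze with 0.1 mM α-bungarotoxin and rinse out the tricaine. Image at about 20 Hz through a 20× or 40× dipping objective while recording a motor nerve at an intermyotomal cleft. For each soma, subtract background and calculate ΔF/F = (F − F0)/F0, with F0 averaged over about ten resting frames. Begin by calling 10% active, and compare that with the noise between swims. Even in healthy fish, expect roughly a third of labeled cells to sit out a given swim, with wide variation.

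How do you know these are motor neurons? Load Rhod-2 AM identically into a line with GFP motor neurons. Expect dye in a little over four fifths of the green cells, and no GFP in about one dyed cell in twenty. Rhod-2 reports calcium weakly here, so it serves only as a red stand-in. The evidence is thin and assumes both dyes distribute alike. Also compare labeled cell counts between genotypes, because a mutant with abnormal axons might load differently.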